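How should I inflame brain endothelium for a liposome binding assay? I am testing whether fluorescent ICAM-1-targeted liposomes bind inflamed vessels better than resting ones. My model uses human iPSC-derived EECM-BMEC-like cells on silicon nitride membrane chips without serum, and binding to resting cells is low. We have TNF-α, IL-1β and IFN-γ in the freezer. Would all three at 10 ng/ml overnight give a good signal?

Aim about a thousandfold lower. Around 10 pg/ml each can activate these cells, whereas 25 usually disrupts the barrier and 50 to 100 removes cells. Your fluorescence could then come from liposomes stuck to exposed coating.

Try 0, 1, 10, 25, 50 and 100 pg/ml each overnight, since these limits come from a single cell line. Before adding liposomes, check the whole living layer for holes by phase contrast. Choose a dose that lifts ICAM-1 above same-day controls while keeping coverage and nuclear counts intact.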